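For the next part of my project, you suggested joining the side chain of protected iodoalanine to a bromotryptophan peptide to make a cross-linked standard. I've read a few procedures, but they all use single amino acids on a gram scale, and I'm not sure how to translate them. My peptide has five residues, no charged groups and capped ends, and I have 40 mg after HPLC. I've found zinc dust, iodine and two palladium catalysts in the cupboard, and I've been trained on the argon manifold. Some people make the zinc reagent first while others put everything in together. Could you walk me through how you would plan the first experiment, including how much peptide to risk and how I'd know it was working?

Make the zinc reagent first, so you can check it before committing any peptide, and risk only 4 to 5 mg. Prepare a large excess, because tiny zinc insertions are easily killed by moisture.

- Check solubility, since capped, uncharged peptides can dissolve poorly in DMF, then stall and lose bromine. Start with 3:2 DMF/DMSO, as below, or DMF alone if yours dissolves well.
- Dry 100 mg of zinc dust under vacuum with heat, cool under argon, and add 0.5 mL of dry DMF and about 15 mg of iodine. The colour should fade.
- Add 0.5 mmol of protected iodoalanine in 0.5 mL of DMF and stir for 30 to 60 minutes. Quench a drop and check by TLC or LC-MS that protected alanine has replaced the iodide.
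- Let the zinc settle, then syringe 0.15 mL, roughly 10 equivalents, onto thoroughly dried peptide and catalyst in 0.1 mL of dry, degassed DMSO under argon.
- Use about 10 mol% palladium from a stock, ideally Pd2(dba)3 with two SPhos per palladium, and stir at 40 to 50 °C. If your catalysts are simple salts or triphenylphosphine complexes, borrow SPhos, since bromoindoles are sluggish.

Check by LC-MS at two hours and overnight, diluting into acidified aqueous acetonitrile. Success is the expected mass without the bromine isotope pair. If the peptide is dissolved, no reaction calls for fresh catalyst and zinc reagent, while debromination calls for less heat and better exclusion of zinc dust. Check the purified product by NMR, since protected alanine can co-elute unnoticed.

Rehearse on protected bromotryptophan or bromoindole first, and choose protecting groups your final standard can tolerate losing.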